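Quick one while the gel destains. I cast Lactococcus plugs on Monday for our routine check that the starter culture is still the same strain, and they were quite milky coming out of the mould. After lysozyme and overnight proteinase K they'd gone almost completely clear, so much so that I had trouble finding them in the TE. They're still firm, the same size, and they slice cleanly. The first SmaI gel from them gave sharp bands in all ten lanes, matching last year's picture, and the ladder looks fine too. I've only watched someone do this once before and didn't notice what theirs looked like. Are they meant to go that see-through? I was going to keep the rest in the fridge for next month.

Yes, they're meant to go that see-through. The milkiness was intact cells scattering light, and once lysozyme and proteinase K have broken them down you're left with DNA in nearly transparent agarose. Clearing is a good sign of lysis, and firm plugs that give sharp bands matching last year's in all ten lanes are exactly what you want.

The rest will be fine next month. Keep them at 4 °C, fully covered with TE (10 mM Tris, 1 mM EDTA, pH 8) in a tightly capped tube, where well-washed plugs usually last many months. Just keep them away from any spot in the fridge that freezes, since ice ruins the agarose. If you want to hold some for a year or more, 50 mM EDTA at pH 8 gives extra protection, but you'll need three or four half-hour washes in TE before digesting, because EDTA ties up the magnesium the enzyme needs.

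Next time, cut off only the slices you need, soak them in restriction buffer for 15 to 30 minutes, and digest with SmaI in fresh buffer exactly as you did this week. It's worth saving a plug or two from this batch as your reference. Running a slice beside future starter samples makes the comparison easier than working from an old picture.

To find them in the tube, hold it against a dark background with light coming from the side, or tip the contents into a clean Petri dish and lift the plug with a flat spatula. When changing buffer, pour through a screened cap or into a clean beaker, as a clear plug is very easy to lose down the sink.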